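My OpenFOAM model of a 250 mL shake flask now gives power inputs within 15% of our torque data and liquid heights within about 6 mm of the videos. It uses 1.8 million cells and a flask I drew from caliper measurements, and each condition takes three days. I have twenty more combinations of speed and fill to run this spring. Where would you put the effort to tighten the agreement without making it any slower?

I would put it into the flask geometry, because a better shape costs nothing at run time. Check first that the heel meets the cone at a tangent. A quarter circle topped by a cone leaves a slight kink that can hold the crest and tail several millimetres low, probably by disturbing the flow across it. If yours has one, continue the arc through 90° plus the cone's angle from vertical.

Calipers also give you the outside, while the liquid responds to the inside, where the glass thickness varies. Get a CT scan of the flask used for the torque work, or make a silicone cast of the interior and scan that. The cheaper alternative is to add water in weighed 5 to 10 mL steps and adjust your drawing until it reproduces level against volume, though this will not reveal a kink. Remesh at the same cell count.

Before any rerun, though, spend a day finding out how much of the gap is real. Your agreement is already respectable, and small torque signals can scatter by a similar amount, so repeat one condition with three flasks. Check the actual orbit, speed and liquid temperature too, and read the bulk liquid edge in the videos, since the film above it can exaggerate the height.

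Your existing results can also be reprocessed. Calculate power from the pressure and viscous forces on the wall, averaged over several settled revolutions, and compare it with integrated dissipation, including any turbulent part. Dissipation usually reads low when the wall layer is underresolved. If the two differ much, move cells from the air core and neck to the wetted wall.

To save time, start each case from the nearest finished speed at the same fill, and stop once power and crest height change by less than about 1 to 2% over three revolutions.

Twenty runs are already sixty days in series, so I would test the revised model on just two measured conditions, one slow and full and one fast with a low fill. If both improve, freeze that setup. Otherwise, run the series with what you have, which is good enough for trends and for ranking clearly different conditions.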